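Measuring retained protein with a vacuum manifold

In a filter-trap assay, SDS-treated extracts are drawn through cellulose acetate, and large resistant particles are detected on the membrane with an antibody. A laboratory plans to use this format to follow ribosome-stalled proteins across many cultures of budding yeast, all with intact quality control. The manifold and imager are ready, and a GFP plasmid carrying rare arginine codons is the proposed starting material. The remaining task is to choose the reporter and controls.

A filter can retain only the aggregates that cells have made, so the reporter matters as much here as on a gel. Eliminating lysines shields stalled chains from Ltn1 and encourages Rqc2 to add alanine-threonine (CAT) tails. That alone does not ensure detectable aggregation. GFP stripped of lysines reaches only low levels, and its arginine-stalled form shows no aggregates on blots of plain extracts. Blank dots could therefore reflect a poor reporter.

Begin by selecting a protein that withstands the substitutions, namely the Protein A ZZ domain with an HA tag. Encode arginine at each lysine position with codons yeast prefers, leaving no lysine in the tag or junctions. Continue the reading frame through a hammerhead ribozyme into GFP. The cleaved message stalls ribosomes without supplying poly(A)-encoded lysines.

Next, build a lysine-containing counterpart and, for both, a control that stops before the ribozyme. Compare these two controls by western blot, because soluble carrier passes through the filter. Similar band strengths support the carrier, whereas a marked loss without lysines warns against it.

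Prepare extracts with a five-minute spin at roughly 1,000 g. Clearing at 16,000 g would discard aggregates. Boil in SDS and blot a complete gel, stack included. Untreated cells with the lysine-free stalling construct should show tailed chains near the monomer position and aggregates far above. Disregard any sharp full-length fusion from uncut mRNA. Both smears should vanish when RQC2 is deleted.

Finally, filter serial dilutions of the same SDS-treated extracts at matched total protein, wash, and probe for HA. Trust the dots only if they follow the aggregate smear and fall to background in the stop controls and RQC2 deletion.

The reporter's support comes from qualitative westerns, so this filter validation is necessary. The roles of carrier and stall trigger have not been separated, and any departure from the pairing needs its own pilot.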